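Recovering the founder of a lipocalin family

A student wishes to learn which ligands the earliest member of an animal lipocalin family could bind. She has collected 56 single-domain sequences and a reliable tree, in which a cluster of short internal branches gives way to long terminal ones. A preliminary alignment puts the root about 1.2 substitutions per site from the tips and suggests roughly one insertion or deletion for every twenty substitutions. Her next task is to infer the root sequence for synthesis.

Every column in an alignment is a candidate residue in the ancestor. Splitting homologous residues across columns, called underalignment, can therefore add residues that never existed. This is probably why reconstruction suffers less from the opposite error, overalignment.

A correct guide tree is no guarantee against a poor ancestor. In deep, indel-rich families, it can degrade the root obtained with PAGAN or Clustal Omega even as most other nodes improve. PRANK gains throughout, but still tends to trail MAFFT's most accurate modes at the root. The student should proceed as follows.

1. Build the main alignment with MAFFT L-INS-i, using `--localpair --maxiterate 1000`.
2. Build another with PRANK, guided by the reliable tree.
3. Leave both untrimmed, and run marginal reconstruction with likelihood-based indel inference on that tree.
4. Record positions where the roots differ as uncertain, and question any root much longer than modern lipocalins.

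Even the better root may be wrong at about a fifth of its positions. These expectations come from idealised simulations, and she can check them by simulating lipocalin-sized proteins on her tree and comparing each pipeline's root with the known one.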